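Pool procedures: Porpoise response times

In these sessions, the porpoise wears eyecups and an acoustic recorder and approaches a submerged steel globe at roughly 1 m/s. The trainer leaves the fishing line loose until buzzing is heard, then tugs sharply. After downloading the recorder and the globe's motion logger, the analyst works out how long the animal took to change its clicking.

1. Mark zero at the bottom of the V in the recorder's echogram, which plots echo range against click time. Here the globe begins gaining distance on the porpoise.
2. Discard blurred or gradual turns, because they cannot be timed precisely.
3. Count latency from that mark. The logger can trigger some 100 ms sooner, as the line straightens and the globe pivots with little effect on the echo. Starting there could add as much as the reaction time itself.
4. Grade each tug by the logger's root-mean-square acceleration over its first 500 ms, with gravity removed, because harder tugs tend to bring large responses earlier.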